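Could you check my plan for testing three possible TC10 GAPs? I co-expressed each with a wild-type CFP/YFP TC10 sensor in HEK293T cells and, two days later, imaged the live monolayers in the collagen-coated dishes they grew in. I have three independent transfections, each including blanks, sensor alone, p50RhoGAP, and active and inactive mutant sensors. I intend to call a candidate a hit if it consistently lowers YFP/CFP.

Your plan is sound. The time to worry is when cells are trypsinized for reading, because that alone can drop the TC10 sensor to baseline and leave a GAP nothing to lower. You imaged yours where they grew, so that problem does not arise. Subtract background, divide YFP by CFP, and compare each candidate with sensor alone within each transfection. Make the usual check that sensor alone sits well above the inactive mutant and that p50RhoGAP lowers it. Then report reproducible decreases as hits, which may act directly or indirectly.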